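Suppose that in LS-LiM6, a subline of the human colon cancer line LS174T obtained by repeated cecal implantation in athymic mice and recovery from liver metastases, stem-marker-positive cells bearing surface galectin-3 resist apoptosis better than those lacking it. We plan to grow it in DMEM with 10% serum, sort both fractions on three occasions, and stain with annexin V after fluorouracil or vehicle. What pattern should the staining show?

I'm comparing two fractions from one culture, so I first want to know what differs between them besides surface galectin-3. Both experience the same medium, dissociation and sorter, but that damage needn't cancel, because the more apoptosis-prone fraction may suffer more from handling. That could raise its annexin V staining even in vehicle. It would obscure the drug response only if background death were high enough to leave little room for an increase. With recovery after sorting and each fraction's own vehicle control, I'd expect it to be manageable.

The positive cells also carry bound sorting antibody, which the negative cells largely lack. Could that block galectin-3's protection or add fluorescence to the annexin channel? It would have to persist at substantial levels through recovery and a day or more of treatment. A brief stain followed by washing, with a spectrally separate fluorophore, makes either effect unlikely to erase the difference.

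Then I wonder about identity, since repeated passage through mice and culture offers chances for mislabelling or overgrowth. A wholesale replacement would affect both fractions and change the name attached to the result. A mixture would be worse, because the sort might separate two lines, and that error wouldn't cancel. But it would require a substantial contaminant that also passes the stem-marker gate, and nothing here suggests one. Routine STR profiling and a species check are enough.

So I expect fluorouracil to increase annexin V staining in both fractions, with a smaller percentage of positive cells, and a smaller rise over vehicle, in the galectin-3-positive fraction across the three sorts. Vehicle staining should be relatively low in both, perhaps slightly higher in the galectin-3-negative cells. I'd collect floating cells along with attached ones so that the dying cells are counted. The pattern would link surface galectin-3 to resistance without establishing that it causes it.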